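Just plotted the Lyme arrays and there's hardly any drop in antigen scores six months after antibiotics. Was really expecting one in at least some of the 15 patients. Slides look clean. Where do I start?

Start with the raw spot intensities for each patient's paired samples, though the result may well be real. Borrelia IgG, and sometimes IgM, can persist for years after successful treatment, so flat scores don't imply treatment failure. Declines are likeliest against VlsE or C6 in early disease. Check the baseline timing too, since antibodies can peak after an early first bleed and fall back to a similar level.

The main technical suspect is saturation, which can hide a fourfold fall on a clean slide. If pixels are near 65,535 on a 16-bit scanner, rescan at lower gain. The spots themselves can also saturate, so run three or four strong pairs side by side at your usual dilution and three further fourfold dilutions. If the visits separate, rerun everyone in that range.

Next, see how the scores are calculated. Quantile normalisation or scaling to each array's median can erase a general decline, so use control spots or a reference serum instead. If an antigen combines several peptides or fragments, plot them separately, since one persistently bright component can mask falls in the rest, especially if the score takes the maximum. If you see that pattern, average all their log signals, including the bright one, which may be a real response. If the average still looks flat, also report that component and the rest separately.

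If the raw values and dilution curves are also unchanged between visits, titrate a few pairs in a quantitative VlsE or C6 ELISA. If that agrees, report persistence at six months and add a twelve-month bleed if you can.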